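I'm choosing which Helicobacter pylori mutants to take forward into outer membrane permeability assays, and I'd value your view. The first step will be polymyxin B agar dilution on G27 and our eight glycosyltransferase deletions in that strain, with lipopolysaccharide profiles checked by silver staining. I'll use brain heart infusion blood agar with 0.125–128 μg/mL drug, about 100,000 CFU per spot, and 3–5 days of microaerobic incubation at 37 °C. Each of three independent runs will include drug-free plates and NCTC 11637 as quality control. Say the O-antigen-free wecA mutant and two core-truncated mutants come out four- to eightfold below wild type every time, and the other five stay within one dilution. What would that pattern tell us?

The natural reading is that the O-antigen and the core sugars missing from those two mutants help protect G27 against polymyxin B, while the other five transferases contribute little at this resolution. One dilution is ordinary assay variation, but two to three dilutions in every run is a real shift.

What could undo that is poor growth, since a sickly mutant can fail to form a visible spot and appear more susceptible than it is. It would have to be struggling even without drug, though, and your drug-free plates would reveal that. A heavy inoculum and up to five days of incubation also give modestly slower strains time to appear. Polymyxin's binding to agar can raise the absolute MICs, but all the strains share that medium, so the comparison with G27 remains useful.

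The silver stains will let you relate susceptibility to the extent of truncation. Core truncation generally removes the O-antigen attachment site too, so if all three mutants shift equally, O-antigen loss could account for the whole pattern. A further drop in the core mutants would suggest an additional contribution from the core.

With normal growth on the control plates, the straightforward reading holds. These three deletions weaken the envelope's defence against polymyxin B, and they are the ones to take forward alongside G27, where the permeability assays will show whether the defect extends to other compounds.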